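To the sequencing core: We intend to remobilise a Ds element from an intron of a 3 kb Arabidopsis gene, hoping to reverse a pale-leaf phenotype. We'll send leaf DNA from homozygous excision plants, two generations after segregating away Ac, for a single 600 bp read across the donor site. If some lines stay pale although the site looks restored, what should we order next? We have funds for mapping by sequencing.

Mosaic leaves are the first thing most people would suspect, but your plants will have inherited their excisions and have no Ac. We would look instead at the reach of the test, which covers the point of breakage and little else. The process that rejoins a chromosome can probably alter sequence well away from the ends it joins. Your read leaves about four fifths of the gene unseen, so a line still defective in that gene could be scored as restored, sending you after a second locus that doesn't exist.

There is a precedent in Drosophila: a P-element excision with nothing left of the transposon can carry an indel only a few bases long, 1–2 kb away. It rests on little evidence and may not extend to Ds, but checking costs much less than mapping.

Order overlapping amplicons spanning the promoter, the whole transcribed region and a minimum of 2 kb either side of the donor site. Send the parental Ds line and its background accession too. We'll sequence every product, including those that look normal on a gel, and repeat the PCR for any change found only in a pale excision line. Hold the mapping order until you have that comparison.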